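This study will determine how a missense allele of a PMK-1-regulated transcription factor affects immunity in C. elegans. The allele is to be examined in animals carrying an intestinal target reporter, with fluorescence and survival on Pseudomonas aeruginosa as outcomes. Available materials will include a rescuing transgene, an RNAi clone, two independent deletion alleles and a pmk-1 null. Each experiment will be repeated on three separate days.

The primary comparison will be RNAi versus empty vector within the missense strain, with wild type treated in parallel. We will feed L4 animals and score their progeny, analyzing fluorescence and survival separately. Restored fluorescence will identify the mutant product as the cause of low expression, even if survival improves incompletely. An unchanged result will be interpreted only after depletion is verified.

Inheritance and rescue will not determine classification. The atf-7 P58S allele is recessive and partly rescuable, and RNAi in wild type shares its poor survival, yet it actively represses targets.

Missense homozygotes and missense/deletion animals will next be compared with deletion homozygotes. Wild type and each allele over wild type will serve as controls.

To define normal function, we will measure endogenous targets in deletions and wild type after 4 hours at 25°C on the pathogen or E. coli. Lost induction will indicate activation. Restored basal expression when a deletion is combined with the pmk-1 null, reversed by adding back the factor, will indicate repression.

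We will assign loss of function only if verified knockdown fails to revert the allele and it is no worse than either deletion.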